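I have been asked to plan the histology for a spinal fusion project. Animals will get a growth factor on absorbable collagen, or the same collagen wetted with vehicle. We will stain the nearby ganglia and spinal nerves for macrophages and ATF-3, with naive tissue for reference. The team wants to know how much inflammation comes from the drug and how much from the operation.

My first instinct is to let the vehicle animals represent the operation. But they carry wetted collagen, which can attract macrophages to neural tissue even without apparent contact. Could ATF-3 tell me that injury was responsible? It could not, because an operation without an implant can give equally strong ATF-3 and fewer macrophages.

I therefore need animals that are opened identically and closed empty. Their counts minus naive counts give the operation's share, and vehicle counts minus theirs give the implant's. Little is known across collagen products, so I will measure ours.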